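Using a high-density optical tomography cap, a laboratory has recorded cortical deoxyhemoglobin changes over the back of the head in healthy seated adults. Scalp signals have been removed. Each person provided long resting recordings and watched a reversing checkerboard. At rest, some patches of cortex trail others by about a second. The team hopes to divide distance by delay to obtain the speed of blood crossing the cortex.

Distance divided by delay gives a speed only if the delay is spent traveling. Optical recordings, like BOLD, observe events through a local vascular response. For slow signals, patch i therefore records approximately

xᵢ(t) = Aᵢ s(t − Tᵢ − Rᵢ),

where s is the trigger, Aᵢ is a gain, Tᵢ is arrival time and Rᵢ is response delay. Cross-correlation recovers only differences in T + R. Across healthy cortex, arterial T spans about half a second, while R spans seconds. A one-second offset is thus most likely dominated by R, and would largely persist if the trigger arrived everywhere at once.

Now add a network fluctuation n. It contributes n(t − Rᵢ), which remains after s is removed. Regressing out the global signal, even with a separate shift per patch, cannot be expected to align the recordings.

This reasoning is borrowed from fMRI, where results vary among groups, so verify it with the cap:

1. Band-pass the resting data at 0.01–0.1 Hz and resample to 0.2 seconds.
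2. Assign each patch the shift τ, within ±6 seconds, that maximizes corr[xᵢ(t+τ), cortical mean(t)].
3. Require a peak above roughly 0.3, validated against a null that accounts for autocorrelation and recording length.
4. Most importantly, repeat the mapping during wide-field checkerboard stimulation, such as 6 seconds on and 24 off, against the activated area's mean. Here the trigger is almost simultaneous.
5. Separate resting networks by spatial and then temporal independent component analysis, and map each against its own time course. Very small networks may contain too little lag to help.
6. Center each map, correlate it with the resting global map over overlapping patches, and test Fisher-transformed correlations across people.

If the maps match, report probable differences in hemodynamic response timing and drop the speed calculation. Some transport may still contribute, especially near draining veins, and lag alone cannot isolate it.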